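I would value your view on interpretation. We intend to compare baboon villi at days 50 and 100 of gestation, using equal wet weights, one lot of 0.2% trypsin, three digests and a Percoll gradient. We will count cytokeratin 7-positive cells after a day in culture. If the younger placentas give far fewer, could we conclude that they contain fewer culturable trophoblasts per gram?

Most reviewers would ask about variation between enzyme batches, but your single lot deals with that.

My concern is that you would describe a whole tissue from the part that a fixed procedure removes. Where recovery depends on position, the uncollected part can have quite a different makeup. Retinas dissected for counting lose their thinly populated margins, so totals fall and densities rise, and groups that lose unequal amounts can appear to differ biologically.

Your margin is the residue after digest three. If younger villi release their trophoblasts more slowly, you would undercount them and mistake slow release for scarcity.

There is reason to suspect this. In rhesus villi at 50–55 days, mild trypsin gives far more trophoblasts, at much higher purity, in rounds 4–8 than in rounds 1–3. The evidence is narrow, and baboons may differ, so pilot eight rounds at both ages, making the added rounds 30 minutes each with agitation. Process each separately, and record yield and attachment. Stain for vimentin alongside cytokeratin 7, and exclude double-positive cells from your trophoblast count. If the late rounds add little at either age, your interpretation gains support. Otherwise, collect until yield falls or vimentin-only cells rise, and compare those totals.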